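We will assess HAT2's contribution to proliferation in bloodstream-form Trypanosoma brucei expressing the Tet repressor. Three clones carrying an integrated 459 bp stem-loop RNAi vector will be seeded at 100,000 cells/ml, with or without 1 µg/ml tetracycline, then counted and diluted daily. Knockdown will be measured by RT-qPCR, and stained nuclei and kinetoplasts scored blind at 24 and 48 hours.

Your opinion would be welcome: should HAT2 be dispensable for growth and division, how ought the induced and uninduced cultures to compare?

I need to ask whether anything besides losing HAT2 could separate these cultures. Tetracycline is the obvious addition, and it can inhibit mitochondrial translation in some cells. However, 1 µg/ml is a routine inducing dose, well below those that appreciably slow bloodstream trypanosomes. Its solvent deserves a thought too, but a typical 5 to 10 mg/ml ethanol stock contributes only 0.01 to 0.02%. I would expect no visible effect from either, which parental cells given the same addition would confirm.

Induction also produces double-stranded RNA. Trypanosomes lack the interferon response that makes long duplexes toxic to mammalian cells, so the hairpin would need substantial sequence identity with another important transcript to impair growth. That is unlikely for a gene-specific 459 bp fragment.

Then I consider whether the medium could run out and conceal a difference. With a doubling time of roughly seven hours, 100,000 cells/ml becomes about a million in a day. That approaches but generally stays below the density at which growth slows, so daily dilution to the starting density should keep both cultures exponential.

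If HAT2 is dispensable, I therefore expect essentially overlapping cumulative growth curves in all three clones, rising roughly tenfold daily, even though HAT2 mRNA falls in the induced cultures. At both 24 and 48 hours, the DNA staining should also match: mostly cells with one nucleus and one kinetoplast, a smaller group with one nucleus and two kinetoplasts, fewer with two of each, and no increase in abnormal forms. Because RNAi leaves some protein, I would describe that result as showing no growth or division defect at the knockdown achieved, with a knockout needed to establish complete dispensability.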